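Can replication protect an experiment from bias? In the yeast Candida albicans, independent clones lacking the same gene can all lose one parental version of much of a chromosome. Possibly only those cells survive the deletion, so their agreement gives false confidence that the gene is dispensable.

Large numbers fail in base-editing screens too. Even with hundreds of cells per construct, the share carrying permanent edits can shrink after three weeks, perhaps because active editor is toxic. Both procedures seem to favour cells that avoid a cost, and repeating them repeats the favouritism.

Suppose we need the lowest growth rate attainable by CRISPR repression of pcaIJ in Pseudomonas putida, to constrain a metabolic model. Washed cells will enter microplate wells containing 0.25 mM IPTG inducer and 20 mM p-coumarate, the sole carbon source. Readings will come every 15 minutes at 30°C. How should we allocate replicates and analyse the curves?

Every well would be expanding under the very burden being measured. Weakly repressed cells could gain ground much as low-activity editing cells seem to, with no need for the genetic changes seen in Candida. That explanation remains tentative, but more wells would only give the model a more precise overestimate.

Spend the replicates on timing, because induction at inoculation slows this system about threefold, while the same dose in early exponential growth slows it about fivefold. Split each independent preculture between both schedules. Induce the later wells when ln(OD) turns linear, perhaps after eight or nine hours, provided more than three doublings remain. Expect two hours without a response and about seven before the full effect. Fit slopes in short moving windows, and report the minimum against an induced non-targeting control at matching density.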